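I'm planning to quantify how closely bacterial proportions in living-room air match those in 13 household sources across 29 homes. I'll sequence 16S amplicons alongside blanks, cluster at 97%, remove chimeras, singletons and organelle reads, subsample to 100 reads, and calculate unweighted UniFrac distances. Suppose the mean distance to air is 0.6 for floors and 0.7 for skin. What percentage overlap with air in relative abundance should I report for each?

You can't report a percentage overlap in relative abundance from those distances. Subtracting them from one gives 40% for floors and 30% for skin, but these are the average fractions of detected phylogenetic branch length shared with air.

Unweighted UniFrac records only whether a lineage is present, so one read counts as much as ninety. Imagine two samples containing the same two taxa, one at 95:5 and the other at 5:95. Their unweighted distance is zero, yet their abundances overlap by only 10%. Conversely, samples dominated by the same organism can look distant because their rare members differ.

Could you at least keep the ranking of floors above skin? That would require shared membership to track shared abundance, which you can't assume here. Floors could share many minor outdoor lineages with air, while skin could share a few dominant ones, such as Staphylococcus and Corynebacterium. Subsampling to 100 reads drops most very rare taxa, but those caught once still count in full. The order could therefore hold or reverse when proportions are considered.

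The same sequencing data can answer your question. For each air and source pair within a home, convert the OTU counts to proportions, take the smaller proportion for each OTU, add these up and multiply by 100. This is the percentage overlap, equal to 100 × (1 − Bray–Curtis dissimilarity) on those proportions. Average it across homes for each source, and bootstrap the 29 homes for confidence intervals. Use more than 100 reads if your libraries allow, because at that depth even two draws from one diverse community will overlap far less than completely.

Keep 0.6 and 0.7 as unweighted UniFrac distances, describing floors as closer to air, on average, in which lineages were detected.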